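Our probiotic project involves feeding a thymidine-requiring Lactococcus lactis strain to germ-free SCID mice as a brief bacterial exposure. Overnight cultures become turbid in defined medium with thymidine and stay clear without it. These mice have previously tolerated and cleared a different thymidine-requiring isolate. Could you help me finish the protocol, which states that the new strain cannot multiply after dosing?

First measure how little thymidine restores growth, with the tolerated isolate alongside. Wash both twice, inoculate duplicate cultures containing zero thymidine or a broad twofold series, and record where growth first exceeds the zero control in three independent runs. Your clear tube cannot exclude growth on traces in the gut, which requires no reversion. If the newcomer needs much less, assume it can multiply and prefer the older isolate. No safe cutoff is established, so pilot your dose for at least four weeks, counting faecal colonies and retesting their thymidine dependence.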